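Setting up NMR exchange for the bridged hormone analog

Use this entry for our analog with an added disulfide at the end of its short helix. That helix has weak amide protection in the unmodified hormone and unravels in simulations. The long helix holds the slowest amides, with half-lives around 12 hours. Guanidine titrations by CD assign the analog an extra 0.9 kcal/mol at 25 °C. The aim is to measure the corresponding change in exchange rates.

1. Expect little core slowing. Securing a labile helix can inflate a two-state CD estimate, so the predicted four- to fivefold change is probably a ceiling.
2. Sample both proteins densely over 3 to 36 hours, where both should decay. Add late points, because this expectation rests on little evidence.
3. Record immediate one-dimensional spectra, because fast amides near the bridge may change more.
4. Calculate the global gain, assuming EX2 exchange, as RT ln(k_parent/k_analog). Use only the most protected amides, since others also reflect local opening.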